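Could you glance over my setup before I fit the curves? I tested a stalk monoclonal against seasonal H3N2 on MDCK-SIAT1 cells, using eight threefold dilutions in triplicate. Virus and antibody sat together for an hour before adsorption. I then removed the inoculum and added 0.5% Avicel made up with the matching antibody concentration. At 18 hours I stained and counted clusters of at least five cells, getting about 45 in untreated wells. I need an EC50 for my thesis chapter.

Go ahead and fit the counts you have. Stalk antibodies can look misleadingly weak in cluster assays when they leave with the inoculum, since they then miss their chance to restrict spread. Your Avicel contained the matching concentration, so the antibody was there throughout focus growth and that concern does not apply. Convert each count to percent inhibition with 100 × (1 − treated foci / untreated foci), fit against log concentration, and report the EC50 with its confidence interval. Mention continuous exposure and the five-cell cutoff in your methods.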